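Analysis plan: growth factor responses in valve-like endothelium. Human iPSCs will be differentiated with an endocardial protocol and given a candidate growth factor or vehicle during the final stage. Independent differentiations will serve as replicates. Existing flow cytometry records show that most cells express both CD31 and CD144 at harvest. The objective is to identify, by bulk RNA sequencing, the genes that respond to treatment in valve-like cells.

The only identity markers on record, CD31 and CD144, are shared by endocardial and vascular endothelium. A treatment that shifts their proportions would therefore change the pooled profile even if neither cell type altered its expression.

The primary analysis will use sorted live, single, CD144+ LEPR+ CLDN5− cells. CLDN5+ cells will form a matched vascular comparator, and their percentage will be reported by batch and treatment. NPR3 will not be used for selection, because it retains chamber endocardium while losing valve endothelium.

Antibodies must recognize extracellular epitopes on unfixed cells, with a vascular positive control demonstrating that CLDN5 is detectable. Fluorescence-minus-one controls will define both thresholds. Because the sort has not been widely validated, a pilot will precede sample collection.

Libraries will be prepared only after qPCR shows CDH5 in both fractions and the expected separation of LEPR and CLDN5. Independent checks will use ART4 and TMEM108 for endocardium, and A2M and PREX2 for vascular cells.

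Findings will be attributed to fetal-like, endocardial-enriched cells until these are benchmarked against primary valve endothelium.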